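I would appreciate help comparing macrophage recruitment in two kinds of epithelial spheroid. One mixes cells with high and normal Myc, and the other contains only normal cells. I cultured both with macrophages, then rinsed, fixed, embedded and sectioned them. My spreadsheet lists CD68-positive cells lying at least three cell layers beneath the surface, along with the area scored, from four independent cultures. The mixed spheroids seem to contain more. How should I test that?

Use a standard comparison of cell densities. The handling concern in recruitment assays arises when cells sit on an exposed surface, as hemocytes do on fly discs. Loose cells can obscure a difference until several mild washes remove them, while harsh washes also detach the recruited population. Even in flies the evidence across labs is mixed, and anyone scoring surface cells should check counts against wash number.

Your macrophages were at least three cell layers deep. The rinse could not sweep them away, so a wash titration would add nothing here.

First, confirm that sections were sampled at comparable depths and that no cell was counted twice. Have someone unaware of the groups rescore a subset. Next, divide each spheroid's count by its scored area and average those densities within each culture and condition. Compare the conditions across the four cultures, pairing them if they were run side by side. Show all four differences and a confidence interval. If the increase holds, report greater macrophage density inside the mixed spheroids.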